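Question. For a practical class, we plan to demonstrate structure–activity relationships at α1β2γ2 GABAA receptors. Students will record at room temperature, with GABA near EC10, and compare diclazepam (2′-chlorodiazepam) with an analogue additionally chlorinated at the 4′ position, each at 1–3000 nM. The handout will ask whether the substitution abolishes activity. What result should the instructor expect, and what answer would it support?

Model answer. The students will infer what a molecule does from the overall output of a system with several inputs. Whenever inputs push in opposite directions, that output understates them all. In crawling worms, for example, undulation can strengthen as turning weakens, leaving total bending almost unaltered.

Here the inputs are potentiation through the classical benzodiazepine site and possible inhibition through another, unidentified site. Diclazepam should raise the current. The analogue may well look flat, or even inhibit, although this expectation rests on a few 4′-halogenated compounds and cannot be deduced from the general argument. Given a flat curve, students would write that chlorine abolishes activity, when such curves probably sometimes reflect two actions in balance.

The handout's question therefore needs a second full curve, with the classical site blocked by 3 µM flumazenil. Students should pre-apply the drugs, correct against time-matched controls, and divide by the response to GABA plus flumazenil. If masking is present, this curve should fall, perhaps by about a third. They should combine at least four independent experiments, and accept inhibition if it depends on concentration and the plateau's confidence interval excludes 1.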